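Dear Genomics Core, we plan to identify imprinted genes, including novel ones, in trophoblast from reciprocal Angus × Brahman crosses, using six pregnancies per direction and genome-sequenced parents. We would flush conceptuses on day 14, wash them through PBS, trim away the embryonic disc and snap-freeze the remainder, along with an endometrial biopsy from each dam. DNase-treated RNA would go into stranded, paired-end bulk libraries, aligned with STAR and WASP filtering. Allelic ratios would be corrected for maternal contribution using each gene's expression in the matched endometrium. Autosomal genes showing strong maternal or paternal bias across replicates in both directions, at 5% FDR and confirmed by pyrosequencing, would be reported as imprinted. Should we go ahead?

Let's start with where the trophoblast has been before it reaches our tube, because any RNA from the dam could mimic maternal expression in both cross directions, and pyrosequencing would confirm the artefact. On day 14, a bovine conceptus is elongating freely in the uterine lumen, roughly five days before attachment begins. It has no decidua or maternal vessels woven into it. Flushing may bring along some blood and shed epithelium, but washing should remove most of that.

Could maternal RNA be inside the cells? The embryonic genome activated around the eight- to sixteen-cell stage, and degradation and enormous growth should since have made oocyte transcripts negligible. Uterine vesicles may deliver a little RNA, mainly a concern for genes abundant in endometrium and barely expressed in trophoblast. The biopsy is an imperfect proxy for that material, but it flags those genes, and the correction should otherwise be small.

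Next, the conceptus sits in PBS and is trimmed. It may induce stress genes, but brief handling is unlikely to change which parental allele is silenced. Some extraembryonic endoderm will remain, although it shares the conceptus's genotype and cannot introduce the dam's untransmitted alleles. Some genes may also become monoallelic only later, which limits our list to this stage without undermining the positive calls.

Finally, we follow the reads. Brahman alleles could map less well to a taurine reference, but WASP addresses that, while reciprocal crosses separate breed effects from parental origin. Sequenced parents identify informative variants, stranded libraries distinguish antisense transcripts, and DNase removes genomic DNA that would blur the ratios.

I am fairly confident that none of these risks warrants a change, chiefly because we collect before attachment. Go ahead as planned.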